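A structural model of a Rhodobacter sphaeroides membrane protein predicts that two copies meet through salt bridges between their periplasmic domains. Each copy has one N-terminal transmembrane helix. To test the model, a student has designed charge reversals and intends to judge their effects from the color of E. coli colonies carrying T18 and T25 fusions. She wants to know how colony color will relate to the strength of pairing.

Color arises when paired fusions restore cyclase activity and switch on lacZ. In a simple binding model, the occupied fraction of one fusion is f = C/(C + K), where C is the effective free partner concentration and K is the dissociation constant.

If C is 100 times K, a tenfold loss of affinity moves f only from about 0.99 to 0.9. If C equals K, it moves f from 0.5 to about 0.1. Membrane confinement may raise C, so full-length mutants could all look normal. This mechanism is plausible but unproven.

The practical step is to release the domain into the cytoplasm. Clone the whole periplasmic region without tail, helix, or signal peptide. Tag its N-terminus with T18 or T25, and mutate both partners. Require strong wild-type color over empty vectors, compare mutants alongside, and immunoblot negatives. A defect stands even when the anchored counterpart stays blue.

The reasoning fails if the helix drives pairing or folding requires periplasmic disulfides or cofactors. Validation is sparse, so check both pale and blue mutants by crosslinking the full-length protein in cells.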